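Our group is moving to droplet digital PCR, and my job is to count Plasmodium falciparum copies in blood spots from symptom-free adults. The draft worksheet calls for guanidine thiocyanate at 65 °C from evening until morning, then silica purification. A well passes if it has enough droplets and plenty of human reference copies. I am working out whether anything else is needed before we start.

The overnight heating stands out, because droplets can count only what extraction delivers. That step can strip out scarce parasite signal while raising human counts, so an affected well would still pass. I will lyse for one hour and purify at once. Every batch will include a blank and a low-density parasite spot, whose failure voids the negatives. Since the evidence is limited to one laboratory, I will check timing on at least three weak spots per condition, in duplicate, and choose by parasite copies alone.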